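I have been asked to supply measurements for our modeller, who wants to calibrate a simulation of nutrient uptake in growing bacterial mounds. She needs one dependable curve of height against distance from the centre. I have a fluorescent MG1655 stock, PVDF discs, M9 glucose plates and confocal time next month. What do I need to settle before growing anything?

The natural first move is to use our stock and trust 1.5% agar to hold it still. But cells can travel on top of the disc, making lopsided mounds, and she would end up fitting that movement as growth. I will delete *fliC* to remove the flagella and measure that strain throughout. The adhesin genes *flu* and *fimA* can stay, because symmetry does not require losing them. I have no figure for the improvement, so I will image both strains at 24 hours and check roundness and agreement between replicates.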